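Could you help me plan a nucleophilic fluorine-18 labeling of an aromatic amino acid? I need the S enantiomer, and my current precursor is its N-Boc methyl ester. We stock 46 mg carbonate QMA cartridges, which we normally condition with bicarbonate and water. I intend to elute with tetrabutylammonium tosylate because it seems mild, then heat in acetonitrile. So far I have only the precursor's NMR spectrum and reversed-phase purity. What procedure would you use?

Start by reconsidering the precursor, since that appears to matter most. Base can remove the alpha proton during heating, and you should expect nearly racemic product from a Boc methyl ester. Tosylate is barely better than hydroxide, and even this neutral salt displaces basic anions from the resin.

1. Obtain the N-trityl tert-butyl ester, which can retain essentially all its enantiomeric excess (ee), even with hydroxide. Expect a Boc tert-butyl ester to lose some. If the tracer must be a methyl ester, validate either N-trityl protection or esterification after labeling.
2. Rinse the cartridge with 2 mL of water only. Bicarbonate conditioning makes the tosylate eluate more basic.
3. Screen any alternative conditioning without radioactivity. Pass 4 mg of the tosylate salt in 0.5 mL of water through spare cartridges, comparing pH before and after. If you convert the resin to a nonbasic counterion, check labeling yield too.
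4. Trap the fluoride, wash with 0.5 mL of anhydrous methanol, and elute with 4 mg of the salt in 0.5 mL of methanol.
5. Evaporate at 60 °C for 5 minutes under reduced pressure and argon. Add precursor in 0.5 mL of anhydrous acetonitrile, and begin with 5 minutes at 85 °C.
6. Confirm that chiral HPLC resolves a racemic standard. Calculate ee = 100 × (S − R)/(S + R) from peak areas for both precursor and product.
7. If the ester enantiomers coelute, hydrolyze in 6 M HCl at 120 °C for 10 minutes, neutralize, and use a teicoplanin column. Hydrolyze a standard of known ee alongside.
8. If labeling causes a large loss, revisit protection before tuning elution.

The precursor ranking is only a guide, since ring substitution and conditions may also contribute. Aqueous pH merely suggests basicity in acetonitrile, and the effect of conditioning on ee is unconfirmed, so let your own chiral measurements decide.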